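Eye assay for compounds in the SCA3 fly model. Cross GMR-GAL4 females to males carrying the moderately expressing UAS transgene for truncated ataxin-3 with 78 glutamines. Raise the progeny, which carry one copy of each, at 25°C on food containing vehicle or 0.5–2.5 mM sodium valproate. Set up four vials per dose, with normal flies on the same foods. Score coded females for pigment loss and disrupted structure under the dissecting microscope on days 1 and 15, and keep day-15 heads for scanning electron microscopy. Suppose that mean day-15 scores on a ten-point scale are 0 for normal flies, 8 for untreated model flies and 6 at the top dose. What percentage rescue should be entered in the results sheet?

A developing eye cell begins making GAL4 and expanded ataxin-3 in the late larva, while the animal is eating valproate. Feeding stops during pupation, but expression continues, so the emerging adult already carries damage. Drug intake resumes if adults stay on dosed food. The day-15 eye therefore records accumulated developmental and adult injury, which remains visible during brief anaesthesia and scoring. The pupal gap may limit protection, but does not distort its measurement.

The same cell also bears the burden of GAL4 and a foreign protein fragment, which normal flies lack. Could this account for the score? One copy of GMR-GAL4 at 25°C generally causes little or no disruption under a dissecting microscope, and comparable ataxin-3 fragments with short glutamine tracts leave the eye essentially normal. Even a background score of 1 would only shift rescue to 2/7, or 29%. Background would have to reach 4 to double the estimate, which is implausible under these conditions.

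Rescue is the fraction of the gap between untreated and normal flies that treatment closes, here (8 − 6)/(8 − 0). The sheet should record 25% rescue of the day-15 external eye score at 2.5 mM valproate.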